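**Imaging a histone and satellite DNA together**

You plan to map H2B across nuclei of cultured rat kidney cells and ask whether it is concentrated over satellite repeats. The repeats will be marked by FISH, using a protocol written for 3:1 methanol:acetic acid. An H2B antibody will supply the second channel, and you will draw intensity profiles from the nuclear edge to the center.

**Risk:** A quick run could place H2B at the nuclear rim and miss any enrichment over the repeats. In human HEK293T cells, 1:1 fixative used before staining leaves H2B diffuse and peripheral, whereas staining first preserves its pattern. Be prepared for the same distortion in rat cells with a 3:1 mixture.

**Likely cause:** The acid leaches histones from the chromatin.

**Action:** Postpone the acid until both antibodies are bound. Start with pure methanol at −20°C for 5 minutes, wash in PBS and block with 1% BSA. Apply the primary overnight in the cold and the secondary for an hour at room temperature. Then use your FISH fixative, wash and label the repeats.

**Check:** What holds in one lab does not always hold in another. Compare profiles and contrast from both orders with cells that saw only methanol, and repeat the measurement after FISH.

**Decision:** Keep acid first only if it reproduces the methanol pattern. Otherwise, collect your data with staining first, once it has passed that comparison.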